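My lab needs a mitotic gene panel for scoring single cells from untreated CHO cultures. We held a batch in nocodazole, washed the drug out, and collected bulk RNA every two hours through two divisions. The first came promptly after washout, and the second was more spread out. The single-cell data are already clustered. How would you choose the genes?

The usual choice is the sharpest division wave, but yours follows drug arrest, and mitotic transcripts may already be falling when cells visibly divide. In cold-synchronized Dictyostelium, that choice can reverse a signature. Whether it would in CHO needs testing. Group genes by peak time, then test each group for hypergeometric overlap with markers of your untreated mitotic cluster. Treat the lead-in to the second division as your candidate window, with the preceding growth phase as reference, and let the overlaps decide. Keep genes that peak in the chosen window and significantly exceed the reference.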